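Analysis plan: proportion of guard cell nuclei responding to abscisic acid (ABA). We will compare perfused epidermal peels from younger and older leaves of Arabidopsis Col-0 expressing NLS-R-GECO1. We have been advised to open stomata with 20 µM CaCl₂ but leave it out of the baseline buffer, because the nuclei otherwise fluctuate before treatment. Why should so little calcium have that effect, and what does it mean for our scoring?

**Rationale.** Guard cell nuclei in this preparation show Ca²⁺ fluctuations in full opening buffer, and these depend on the added CaCl₂. Whether the calcium triggers them or permits activity initiated by something else is unsettled. Under either explanation, omission largely prevents them, and fluctuations still occur after ABA. Retaining it would destabilize our reference and risk scoring background activity as a response.

**Acquisition.** Stomata will open for 3 h under constant light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Recording will use this recipe without CaCl₂ and with no chelator. Frames taken 10 s apart will cover a 5 min baseline, 45 min of 20 µM ABA or vehicle, and 5 min of 100 mM CaCl₂.

**Scoring.** We will analyze nuclei that respond to the final calcium step, using (F − F₀)/F₀ with F₀ as the baseline mean. For each leaf age, we will report the proportion that peak during ABA minus the proportion that peak during vehicle.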